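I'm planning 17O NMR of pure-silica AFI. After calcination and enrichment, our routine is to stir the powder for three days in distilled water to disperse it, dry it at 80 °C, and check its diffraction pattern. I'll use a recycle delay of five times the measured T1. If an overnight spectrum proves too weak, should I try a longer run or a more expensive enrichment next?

Saturation would be most people's first thought, but your delay excludes it.

Before either option, look at what happens after the label goes in. A labelled material left in an unlabelled bath can hand its isotope to the bath, provided that bonds reversibly break. A structural check misses this, because every site gets refilled.

Your dispersion step is such a bath. It would drain 17O from the framework and make a successful enrichment look poor, and a costlier batch would be drained too.

AFI exchanges oxygen with liquid water at room temperature, hydrophobic though it is. Related silica frameworks exchange roughly 10–50% in a stirred week, but I have no figure for your three days. So try omitting the soak. Keep one portion dry after enrichment, and compare its short-flip-angle 17O intensity per milligram with that of a soaked, dried portion. If the dry one is stronger, disperse future batches before labelling them, and keep them dry afterwards.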